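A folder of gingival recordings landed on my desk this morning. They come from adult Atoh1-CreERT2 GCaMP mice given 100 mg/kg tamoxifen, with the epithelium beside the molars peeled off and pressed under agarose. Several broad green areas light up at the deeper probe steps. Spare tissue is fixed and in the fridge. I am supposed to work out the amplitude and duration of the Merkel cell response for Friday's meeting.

Ordinarily I would outline whatever is green and average its traces, but that could give me the kinetics of the wrong cell type. This driver can mark mostly non-Merkel cells in the adult mouth, and pressing evokes real calcium rises in non-Merkel cells too. Broad patches are also a poor match for cells only 9–12 µm wide.

The spare tissue comes first, then. I will stain for GFP and keratin 8, which identifies Merkel cells, and divide the overlapping area by the whole GFP area. It might be only a tenth, although the evidence is slim and our cross could do better.

If the overlap is high, I can measure individual cell bodies as (F − F0)/F0, taking F0 before the push. If it is low, Friday's slides will describe labeled epithelial cells, since staining spare tissue cannot identify the recorded responders. More tamoxifen is unlikely to rescue specificity. I would propose repeating with VGLUT3-Cre, verifying its overlap, and tracing only clustered gingival cells, one at a time.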